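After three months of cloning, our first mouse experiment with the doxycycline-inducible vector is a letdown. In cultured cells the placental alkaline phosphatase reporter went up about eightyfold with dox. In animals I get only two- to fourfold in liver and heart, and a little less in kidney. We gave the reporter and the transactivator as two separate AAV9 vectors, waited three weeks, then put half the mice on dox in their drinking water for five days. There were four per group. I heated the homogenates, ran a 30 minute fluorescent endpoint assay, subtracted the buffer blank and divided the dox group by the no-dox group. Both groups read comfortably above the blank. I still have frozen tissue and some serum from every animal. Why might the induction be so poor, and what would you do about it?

I suspect background is hiding better induction. A buffer blank leaves residual tissue phosphatase in both groups, so true signals of 1 and 80 on a background of 40 look like threefold.

First, assay uninjected tissues beside both groups, reading kinetically at several dilutions. Then work through these causes:

1. If uninjected tissue approaches your no-dox values, it's background. Heat at 65 °C for 30 to 60 minutes, include 10 mM homoarginine, and subtract matched uninjected tissue before dividing. Mouse kidney can stay high despite both treatments, so if your uninjected kidneys do, judge induction there by RT-qPCR.
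2. If the dox reactions flatten before 30 minutes, your endpoint compressed the difference. Use initial rates from diluted samples.
3. If no-dox tissue is well above uninjected, the reporter is leaking, often through ITR activity. Lower the reporter dose or use a tighter promoter.
4. If induced expression is low, check dox exposure in your serum. Next time give 2 mg/mL with sucrose for one to two weeks in dark bottles, changed every two or three days, or use 625 mg/kg chow.
5. If exposure was adequate, too few cells may have both vectors. Quantify each by qPCR, then adjust the ratio or combine them in one vector.

Before recloning, run reporter RT-qPCR on your frozen tissue, with DNase and no-RT controls. It bypasses phosphatase background and needs no new mice.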